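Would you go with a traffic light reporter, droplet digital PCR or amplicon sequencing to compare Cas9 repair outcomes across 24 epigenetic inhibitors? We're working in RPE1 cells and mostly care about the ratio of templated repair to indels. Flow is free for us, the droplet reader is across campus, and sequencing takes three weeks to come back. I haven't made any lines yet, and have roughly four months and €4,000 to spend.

I'd use amplicon sequencing at an endogenous locus. It measures templated repair and indels together in native chromatin and needs no reporter line, which could take half your time to build.

- Spend the first month optimising Cas9 RNP electroporation with a single-stranded donor carrying a small, PAM-blocking edit. Check by Sanger deconvolution, aiming for at least 5% templated repair, which can be difficult in p53-proficient RPE1.
- Split one electroporated pool straight into inhibitors at tolerated doses and harvest at 72 hours. Include DMSO, unedited cells and a DNA-PK inhibitor as a positive control. Slow-acting compounds, such as EZH2 inhibitors, need several days of pretreatment and separate electroporations.
- Barcode three independent repeats, about 100 samples, and submit them together. Aim for 10,000 reads each from a 200 to 250 bp amplicon, with primers outside the donor, and analyse with CRISPResso2.

Allow roughly €1,000 to €1,500 for libraries and sequencing, subject to a quote. That schedule leaves time to confirm hits at a second locus. Use your free flow for cell cycle profiles, since G1 arrest alone lowers templated repair.

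Droplet PCR is better for quickly following up a few hits, while the traffic light reporter wins if you expect to screen hundreds of conditions later.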